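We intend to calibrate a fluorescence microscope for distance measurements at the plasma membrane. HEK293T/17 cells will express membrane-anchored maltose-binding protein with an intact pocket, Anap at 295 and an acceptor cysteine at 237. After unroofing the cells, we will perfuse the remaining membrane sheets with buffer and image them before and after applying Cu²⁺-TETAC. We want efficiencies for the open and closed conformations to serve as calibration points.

Each calibration point will be assigned only after a demonstrated response to maltose. When purified from these cells, the labeled wild-type-pocket protein can register as closed and unresponsive despite prolonged washing and ion exchange. Whether that carries over to membrane sheets is unresolved, but perfusion alone cannot certify an open state.

1. We will image sheets with no sugar and with saturating maltose, including sheets expressing a control without the cysteine.
2. After background subtraction, we will calculate each sheet's after-to-before intensity ratio. Efficiency is one minus the test ratio divided by the control ratio, and distance is R₀(1/E − 1)^(1/6), with R₀ the Förster distance.
3. We will keep the intact pocket if maltose raises efficiency enough to indicate a shortening approaching 8 Å.
4. If efficiency is high and unchanging, we will substitute W340A, which does switch in unroofed cells. Its distances there run a few ångströms longer, so we will judge it by the shift.

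For the mutant, zero maltose will define the open point and 10 mM, which nearly saturates it, will define the closed point.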